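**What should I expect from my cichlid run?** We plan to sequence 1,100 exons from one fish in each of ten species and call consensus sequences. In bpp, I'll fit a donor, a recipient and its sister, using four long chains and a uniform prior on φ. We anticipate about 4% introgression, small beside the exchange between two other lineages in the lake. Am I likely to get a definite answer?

**Best answer.** All four chains will share one selection of the data and one model. Repeats like that measure noise within a setup, and can agree beautifully while another defensible setup says something else. In vesicle fusion assays, for example, a reproducible signal can shrink when the fluorescent probes are swapped between the two populations, possibly in part because dyes move without fusion.

Your triplet is a single labelling arrangement. It may well return a Bayes factor above 100, and you would think the matter closed when it isn't.

With one sequence per species, support for introgression this weak can disappear on adding species, return on modelling other gene flow, and disappear again with all species. That comes from one event, so I can't predict your pattern. Chimeric consensus sequences and poorly estimated population sizes are suspected causes.

Start a ten-species run now. Meanwhile try other triplets, though their agreement is no safeguard, and sets of five including the other exchanging lineages. Fit the five- and ten-species sets with and without that exchange. If the verdicts differ, report the event as unresolved.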